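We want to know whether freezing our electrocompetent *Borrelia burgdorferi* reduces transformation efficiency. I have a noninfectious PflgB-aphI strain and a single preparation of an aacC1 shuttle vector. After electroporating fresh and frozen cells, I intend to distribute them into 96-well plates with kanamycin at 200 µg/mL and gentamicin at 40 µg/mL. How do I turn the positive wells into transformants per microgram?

First make sure that a positive well requires a transformant. PflgB-aphI can increase the gentamicin minimum inhibitory concentration (MIC) from about 20 to about 80 µg/mL. At your planned dose, untransformed cells could fill both sets of plates and hide any effect of freezing.

1. Before electroporating, grow your marked recipient, a strain with neither marker, and an established aacC1 strain.
2. Set up at least duplicate wells for final gentamicin concentrations from 5 to 640 µg/mL in twofold steps, plus drug-free wells. Each receives 100 µL of double-strength drug and 100 µL of culture at 20,000 cells/mL.
3. Hold at 34°C in 5% CO2 for at least four days. Examine five or more dark-field views per well, scoring even one motile spirochete as growth.
4. Wait several more days for orange or yellow color. The MIC is the lowest concentration that remains red and has no motile cells.
5. Keep kanamycin at 200 µg/mL. Use at least 80 µg/mL gentamicin, never less than your recipient's MIC, and stay well below the aacC1 strain's limit. If the recipient's MIC is 80, then 160 µg/mL is a reasonable allowance for more cells and longer incubation.
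6. Plate no-DNA controls from both fresh and frozen cells at the experimental density, and keep them until final scoring. These matter because the margin is unvalidated and the guidance rests on liquid cultures of one background. If they grow, revisit the dose before counting.
7. Confirm the vector in positive wells by PCR. Passage any earlier candidates from 40 µg/mL at the higher dose beside the parent first.

Now calculate the mean number of transformants per well as −ln(fraction of negative wells). Multiply by the number of wells, then divide by the fraction of the recovery culture plated and by the micrograms of DNA. Keep recovery times equal and compare independent electroporations.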